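Many procedures work best at moderate strength and deliver less when forced. Chemists see this when tagging ketones in natural organic matter for mass spectrometry. Labeling improves with reagent dose up to a point, then declines until a large excess looks much like a shortage. Nobody knows why.

Dental researchers see it when regrowing enamel on peptide-coated teeth. A slowly depositing medium allows aligned crystals to form, while a concentrated one can leave a jumble, probably through spontaneous precipitation. In both fields, someone who tries only the strongest treatment may dismiss a method that works.

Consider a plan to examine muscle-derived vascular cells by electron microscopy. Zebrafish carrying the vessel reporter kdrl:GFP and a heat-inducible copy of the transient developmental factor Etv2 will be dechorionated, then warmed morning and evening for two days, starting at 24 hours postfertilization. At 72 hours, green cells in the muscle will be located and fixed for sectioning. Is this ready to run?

Once again, an intensive treatment has been adopted without a milder comparison, and it may overshoot. The four warmings resemble the surplus reagent and the concentrated bath, and green cells are the product at risk. The microscopist could be left with nothing to section.

The schedule needs changing. In zebrafish, four Etv2 pulses 12 hours apart virtually eliminate the ectopic signal that one produces, although the reporter is Etv2's own target. The mechanism is unresolved, and cultured human cells can convert under days of continuous induction, which merits testing in dishes with and without withdrawal. For these embryos, use one half-hour at 38.5°C at 24 hours, and check both green cells and native vessels before fixing.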